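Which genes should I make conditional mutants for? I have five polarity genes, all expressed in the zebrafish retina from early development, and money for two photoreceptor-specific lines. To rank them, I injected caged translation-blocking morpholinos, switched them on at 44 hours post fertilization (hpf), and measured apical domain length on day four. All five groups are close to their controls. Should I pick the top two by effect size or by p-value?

A morpholino phenotype appears only after the protein made beforehand has run down, and for these proteins the delay from uncaging can approach a day. Photoreceptors start differentiating near 52 hpf, so your eight-hour head start could make an essential gene look irrelevant. Either ranking may just sort noise.

Repeat the screen using uncaging time = event onset − lead time. A lead of roughly 22 hours puts you at 30 hpf. Although the retina is still organizing then, layering can largely survive, probably on the remaining protein.

That figure is not well established across genes, so test 24, 30, 36 and 42 hpf for each candidate. Take the latest time with a robust defect and sound layers, and carry injected, unlit siblings through to day four. Don't discard a candidate unless staining shows that its protein was depleted at 52 hpf.

Then rank by the reduction in the apical share of cell length, with cell counts alongside, so that failure to differentiate isn't mistaken for a shape defect.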